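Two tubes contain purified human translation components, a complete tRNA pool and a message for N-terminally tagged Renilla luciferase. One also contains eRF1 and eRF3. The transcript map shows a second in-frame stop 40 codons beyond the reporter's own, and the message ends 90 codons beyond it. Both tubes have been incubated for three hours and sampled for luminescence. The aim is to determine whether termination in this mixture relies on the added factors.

Comparing brightness assumes that unterminated ribosomes stay stalled. Given hours, however, they can apparently miscode the stop and continue. Light counts active enzymes of any length, so it may barely fall.

What changes is mass, by 0.11 kDa per added codon. Forty codons give 4.4 kDa, and ninety give about 10 kDa. Therefore, blot both reactions for the tag, before and after RNase A removes any attached tRNA. Persistent upshifts unique to the omission indicate dependence. Results vary across laboratories, so test this prediction in your own tubes.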